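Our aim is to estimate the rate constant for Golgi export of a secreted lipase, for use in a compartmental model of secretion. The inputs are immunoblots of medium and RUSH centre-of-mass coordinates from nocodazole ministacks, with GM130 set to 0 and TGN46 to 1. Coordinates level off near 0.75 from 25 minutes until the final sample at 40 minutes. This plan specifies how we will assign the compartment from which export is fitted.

We will not assign the exit compartment from the plateau. Each coordinate equals Σfᵢxᵢ, the sum of cargo fractions multiplied by their positions. One quarter at the cis face and three quarters in the trans-Golgi network (TGN) would give 0.75 with nothing in between. Fitting export from a trans cisterna would then use the wrong donor pool.

Three measurements will precede fitting. First, sampling will run for at least 60 minutes, until the ER has drained, to test whether the lipase moves beyond galactosyltransferase. Second, immunogold electron microscopy at 35 minutes will give percentages for every cisterna and the TGN across more than 15 stacks. Third, we will insert a furin site and compare lysate with medium, looking for mostly uncut protein inside and only cut protein outside.

The model will use TGN export if late position, gold distribution and processing all support it. Otherwise, the exit compartment will be reported as unresolved. Because results differ among laboratories, these measurements also serve to verify that the averaging explanation applies here.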